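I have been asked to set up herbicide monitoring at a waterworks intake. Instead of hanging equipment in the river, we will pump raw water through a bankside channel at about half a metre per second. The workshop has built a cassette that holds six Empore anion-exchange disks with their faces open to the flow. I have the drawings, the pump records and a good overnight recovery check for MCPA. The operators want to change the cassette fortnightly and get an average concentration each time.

The channel still puts bare disks in fast river water, where they can start losing structural integrity after about a week. By changeover they may be difficult to lift out and process, and no extract cleanup will fix that. I will keep the open cassette for presence-or-absence checks of one to four days.

For averages, I need a 0.2 µm polyethersulfone membrane over each disk, and I must calibrate that assembly at the channel's flow. I will fit accumulated mass to M(t) = M∞(1 − exp(−kt)) and find each compound's half-time, ln(2)/k. The slope of mass against time up to that point, divided by the mean water concentration, gives the sampling rate Rs. The field average is then M/(Rs × t).

I still cannot promise fortnightly changes. Even covered disks can reach half of equilibrium in six days, and the formula reads low once uptake flattens.

The one-week lifetime rests on limited evidence and its cause is unknown, so I will run spare disks in the channel and check how they handle.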